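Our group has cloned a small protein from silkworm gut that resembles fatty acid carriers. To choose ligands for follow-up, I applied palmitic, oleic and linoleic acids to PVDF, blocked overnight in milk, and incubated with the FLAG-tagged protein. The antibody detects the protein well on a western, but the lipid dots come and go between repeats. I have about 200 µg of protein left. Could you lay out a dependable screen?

The most useful change is to drop the separate blocking step and deliver your protein in the blocker. Pre-blocking can leave fatty acid signals weak and inconsistent. The suggested reason, still unproven, is that bulky milk proteins settle over these tiny targets. A protein present from the start can compete for them, while the far more abundant milk still coats the bare membrane.

1. Dilute each lipid to 10, 1, 0.1 and 0.01 mg/mL in a volatile solvent such as 65:35:8 chloroform:methanol:water. Spot 0.5–1 µL onto PVDF, along with solvent alone and a lipid you expect not to bind. Dry for 30–60 minutes.
2. Make 5% skimmed milk in PBS with 0.1% Tween 20 (PBST) that day, since old buffer can spoil the assay. Stir in your protein at 1–5 µg/mL.
3. Lower the dry membrane directly into this mixture. Rock for 1.5 hours at room temperature or overnight at 4°C.
4. Give it four 10-minute washes in PBST.
5. Incubate with anti-FLAG and then HRP-conjugated secondary, each in blocking buffer for an hour at room temperature. Repeat the four washes after each antibody.
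6. Develop by chemiluminescence, keeping the spots unsaturated.

Process an unrelated FLAG-tagged protein and a known lipid–protein pair alongside. If the dots are pale, use more concentrated lipid. Bigger drops mostly spread wider, extra protein invites false signals, and longer incubation is unlikely to help much. Narrow the dilution range once you know where signal appears.

Support for this order comes from only a few lipid–protein pairs, so the gain for your carrier is unknown. Check it by pre-blocking a duplicate, giving both membranes the same time with protein, and imaging them together. Either order can produce false positives, so verify candidate ligands by microscale thermophoresis.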